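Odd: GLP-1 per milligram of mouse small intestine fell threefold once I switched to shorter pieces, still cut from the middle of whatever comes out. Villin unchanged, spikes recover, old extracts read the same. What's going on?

Most likely you're sampling a different region. GLP-1 rises steeply toward the ileum, so longer pieces probably caught rich distal tissue that short ones miss. Villin is spread fairly evenly, so it stays steady even when you lose the region holding most of the GLP-1. Your other checks argue against assay trouble.

1. Fix the position. Remove the intestine intact from pylorus to cecum, since tearing shifts the middle, and cut at a set fraction of its length. The last 3 cm gives a strong signal. To confirm, cut one old-length piece into consecutive short ones and assay each. Their weight-averaged value should match your old results.

2. If all read low, suspect extraction, which spikes added afterward won't test. Match the old buffer-to-tissue ratio, use low-bind tubes and freeze immediately.

For comparison with existing data, return to the original length.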